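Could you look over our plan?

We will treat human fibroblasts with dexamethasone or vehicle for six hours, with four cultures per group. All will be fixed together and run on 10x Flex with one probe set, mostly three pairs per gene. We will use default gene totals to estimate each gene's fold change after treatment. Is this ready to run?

Summing several sequence-specific readings does invite a question, because a failed component silently lowers the sum. A PCR copy-number test, for instance, reads one short when a primer misses a variant copy. In Flex, one gene's probes can differ over a hundredfold, so you would inspect their individual means, and perhaps average only the stronger ones, before ranking different genes.

That distortion needs different detection efficiencies on the two sides of a comparison. You are comparing each gene with itself, through identical probes, so constant efficiency largely cancels. A gene recovered at a third of its potential still doubles when its transcript doubles. Go ahead with the default sums and your usual count model.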